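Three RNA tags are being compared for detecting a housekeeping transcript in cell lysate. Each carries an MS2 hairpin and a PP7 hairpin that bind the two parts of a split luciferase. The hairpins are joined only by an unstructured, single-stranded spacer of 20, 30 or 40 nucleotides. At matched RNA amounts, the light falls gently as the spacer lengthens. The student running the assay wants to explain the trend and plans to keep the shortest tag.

The signal depends on how often the two tethered enzyme halves meet, so the prediction follows from what joins them. When a rigid helix joins the hairpins, each added base pair turns one about 33 degrees. A self-pairing spacer uses two nucleotides per pair, and light can vanish near a half turn and partly return near a full turn.

Here the only connection is an unstructured single strand. Its backbone swivels, so no length fixes the direction in which either hairpin points, and there is no angle to calculate.

That leaves the ordinary tether argument. A longer flexible chain lets one end explore a larger volume around the other. The local concentration of one reporter half near its partner varies roughly as the inverse of that volume. Encounters therefore become rarer as the chain grows, and light should decline smoothly, as it does here.

The student should keep the 20-nucleotide spacer and report fold change over reporter without RNA, with the usual single-hairpin and binding-defective controls. There is no reason to search longer spacers for a rebound.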